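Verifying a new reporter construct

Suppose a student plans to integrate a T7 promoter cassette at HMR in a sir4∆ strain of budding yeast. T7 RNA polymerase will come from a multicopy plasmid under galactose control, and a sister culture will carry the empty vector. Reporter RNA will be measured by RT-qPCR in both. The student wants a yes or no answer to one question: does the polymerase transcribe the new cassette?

Growing both cultures continuously in galactose is a sound way to answer this question.

That schedule causes trouble when the goal is to measure the strength of silencing. In cells with intact Sir proteins, HMR represses abundant T7 polymerase about 200-fold two hours after induction, yet only about 2.5-fold when galactose is always present. The reason remains unknown. Such measurements call for growth in raffinose, addition of galactose, and early sampling at a stated time.

Here, both cultures lack SIR4. There is no silencing to underestimate and no repression ratio to calculate, so the simple procedure is enough.

First, grow the polymerase strain and the empty-vector strain in medium containing 2% galactose, maintaining selection for the plasmids. Harvest them at the same density while they are actively growing.

Second, extract total RNA and remove contaminating DNA. Make cDNA with random primers, and include a reaction without reverse transcriptase to reveal any remaining DNA. The test must be done on RNA, because T7 transcripts in this system produce no detectable functional protein. A protein assay could make a working promoter appear dead.

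Third, measure the reporter and ACT1 by qPCR, and divide the reporter quantity by the ACT1 quantity for each culture.

Fourth, compare the normalized value with that of the empty-vector control. This comparison carries the conclusion. A derepressed reporter makes some RNA even without T7 polymerase, so merely detecting a transcript does not show that the polymerase made it. The evidence is a clear, reproducible increase over the control.

Finally, immunoblot for the polymerase. If reporter RNA fails to rise, the blot helps distinguish missing enzyme from a faulty cassette.

The student should proceed with continuous galactose cultures and accept the construct if its RNA stands clearly above the empty-vector level.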